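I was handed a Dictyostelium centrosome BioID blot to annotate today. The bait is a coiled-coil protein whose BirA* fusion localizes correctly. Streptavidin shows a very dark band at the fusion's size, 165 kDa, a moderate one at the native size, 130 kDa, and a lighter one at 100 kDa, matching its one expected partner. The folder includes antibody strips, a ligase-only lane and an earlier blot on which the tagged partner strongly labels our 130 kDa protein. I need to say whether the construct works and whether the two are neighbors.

A streptavidin band reflects roughly the amount of protein near the ligase, multiplied by a proximity factor and by how readily that protein accepts biotin. The last factor causes trouble when a protein is a poor substrate. Dictyostelium γ-tubulin, for instance, stays faint as a bait while the surrounding scaffolds label heavily. With a pattern like that, or a missing partner, I would need to move the ligase and compare self-labeling with neighbor labeling.

So I first ask whether a nearby ligase has ever labeled this bait well. It has, on the earlier blot in the folder. This protein accepts biotin readily, and a dominant fusion band is just what I should expect. I can read the lane in the ordinary way.

I will start with the ligase-only lane and set aside the bands it explains, including the natural carboxylases near 77 and 80 kDa, and the one near 257 kDa if any remains. None of those sizes coincides with my three bands.

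Next I will realign the antibody strips with the streptavidin strip from the same membrane. The bait antibody should match the 165 and 130 kDa bands, and the partner antibody should match the 100 kDa band.

Then I will judge the construct. It is in the right place, so labeling of other proteins above background is enough to pass it. The partner is visible and runs well clear of the fusion, which leaves no reason to build another strain.

Finally, I will put the two blots together. Provided the control and alignments hold, my annotation will say that the fusion is active, labels itself most strongly, and also labels native bait and the partner, with proximity supported in both directions. I will not convert those intensities into distances or affinities, or claim that the proteins touch.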